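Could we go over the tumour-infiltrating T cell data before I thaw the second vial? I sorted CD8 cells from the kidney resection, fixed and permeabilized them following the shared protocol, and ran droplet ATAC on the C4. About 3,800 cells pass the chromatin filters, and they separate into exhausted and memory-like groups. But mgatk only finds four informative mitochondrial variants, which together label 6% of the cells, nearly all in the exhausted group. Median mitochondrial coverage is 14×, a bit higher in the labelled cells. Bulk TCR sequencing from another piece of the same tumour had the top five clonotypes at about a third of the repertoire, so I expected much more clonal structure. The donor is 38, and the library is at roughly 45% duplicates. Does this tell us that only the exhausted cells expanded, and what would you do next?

No. It suggests that some exhausted cells expanded, but says little about the other 94%. A clone is only visible if its founder carried a detectable mitochondrial variant, and many won't, particularly at 38. Coverage compounds this: at 14×, a variant at 5% heteroplasmy yields no supporting read about half the time. Your TCR result is therefore compatible, especially as it comes from another piece and may include CD4 cells.

I'd keep the second vial frozen and work in this order.

1. Check the four variants. Look for support on both strands and several alternate reads per cell, then compare labelling between exhausted and memory-like cells at matched coverage. If the bias persists, it is credible for those lineages, but your roughly 230 cells represent at most four marked groups.

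2. Sequence the existing library deeper if it has room. At 45% duplicates, doubling the reads might give about a quarter more unique fragments, taking you to roughly 18×. Check mitochondrial duplication separately, since it may differ. Downsample first: if labelled cells are still climbing at full depth, a top-up is worthwhile, whereas a plateau points to a shortage of markers.

3. Use the second vial for 5′ single-cell RNA sequencing with paired TCRs. This measures expansion and state in the same cell without relying on mutations. Sort live CD8 cells, leave them unfixed, and aim to recover 5,000 to 10,000 if the vial allows. Match the beta chains to your bulk data to see where the top five clonotypes sit.

4. Repeat ATAC only if chromatin differences within clones are the essential question. In that case, check whether the shared protocol uses formaldehyde, which can give low mitochondrial yields on C4, possibly because crosslinks hinder PCR. If so, try cold absolute methanol instead, for ten minutes on ice with a PBS wash before permeabilizing. The gain in your cells is uncertain, so compare fixatives and optimize permeabilization on spare T cells first, aiming well above 20× with good chromatin quality, and accept that many clones may stay unmarked.

For now, you can report that the mitochondrially marked cells are predominantly exhausted, while expansion in the memory-like group remains unresolved.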